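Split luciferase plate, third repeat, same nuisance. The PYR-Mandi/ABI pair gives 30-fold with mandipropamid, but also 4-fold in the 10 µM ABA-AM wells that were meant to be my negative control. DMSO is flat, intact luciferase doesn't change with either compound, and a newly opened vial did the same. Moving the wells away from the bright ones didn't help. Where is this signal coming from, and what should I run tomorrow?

The likeliest source is ABA-AM activating PYR-Mandi itself. The receptor is an engineered ABA receptor, and although often described as ABA-insensitive, it can respond weakly to micromolar ABA-AM, probably because its pocket retains some ABA affinity. That makes 10 µM too high for a negative control. Your controls already argue against light spill, a bad vial and direct effects on luciferase.

Tomorrow I'd run these in triplicate, with matched DMSO and your usual timing:

- Titrate ABA-AM from 0.01 to 30 µM, including 200 nM, alongside mandipropamid from 1 nM to 10 µM. A dose-dependent rise shows where the cross-activation begins.
- Test free ABA at 10, 100 and 300 µM. A response implicates ABA itself, although a flat result could reflect its poorer uptake.
- Replace PYR-Mandi with an unrelated protein on the same luciferase fragment. True cross-activation should disappear. If a PYL construct from the ABA system was cotransfected, leave it out, and sequence the receptor plasmid to exclude a mix-up.
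- Give the pair an unrelated ester, such as 10 µM GA3-AM, to check for effects of ester hydrolysis.

If the signal needs both ABA and the receptor, your assay is working. Use DMSO and the receptor-free pair as negatives, and report ABA-AM as cross-reactivity. If you need two independent inducers, try about 200 nM ABA-AM, which should activate PYL while largely sparing PYR-Mandi. The window may differ in your assay, so check both receptors. Mandipropamid shouldn't activate PYL. If the remaining leak is too much, pair mandipropamid with gibberellin.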